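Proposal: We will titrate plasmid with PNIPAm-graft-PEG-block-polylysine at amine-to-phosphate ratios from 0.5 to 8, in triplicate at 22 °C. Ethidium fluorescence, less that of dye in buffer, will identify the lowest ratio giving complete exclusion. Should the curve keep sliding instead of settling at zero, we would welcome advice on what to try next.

Review: Many would blame thermal collapse of the PNIPAm, but 22 °C is well below its transition. My concern is that the substance being varied shares a well with the reporter. A treatment that weakens the reporter seems to change the process reported. Oxidants, for example, can make bacterial gene induction read low, probably by damaging the reporting enzyme or hindering its production.

Here, dimmed dye would pass for protected DNA. These copolymers can quench ethidium by about 25% without DNA, so your blank may remove too much, and even an apparent zero can conceal accessible DNA.

Next, prepare a DNA-free blank at every polymer concentration, matching dye, buffer and incubation. Calculate relative fluorescence as 100 × (polyplex − matched blank)/(free DNA − dye alone). Choose your ratio from the corrected plateau, and confirm binding by gel retardation.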